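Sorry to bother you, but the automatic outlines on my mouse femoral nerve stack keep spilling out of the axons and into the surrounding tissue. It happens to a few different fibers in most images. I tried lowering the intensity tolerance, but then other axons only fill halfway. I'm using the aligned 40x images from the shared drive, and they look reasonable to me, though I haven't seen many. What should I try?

Most likely the fill is escaping through faint or broken stretches of myelin, and brightness varies too much for one tolerance to suit every axon. That is common even with good images, so even out the images first.

On a copy of about ten sections, correct the background in Fiji, ideally by dividing by a blank-field image. Use the color channel with the clearest myelin, match brightness between sections and apply a median filter of 1 to 2 pixels radius to reduce the speckle that stops fills halfway. Then rerun with seeds centered in the axons and, if available, a maximum area just above your largest axon.

If leaks remain, zoom in on five and compare them with the unaligned originals. A ring that is intact only in the original points to blurring during alignment or export, so ask for a full-resolution TIFF export. A ring that is blurred in both needs reimaging. Where myelin is torn, or disappears briefly along one fiber at a node of Ranvier, correct the outline by hand.

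Should clear, complete rings still leak, try AxonDeepSeg or ilastik, which use more than brightness to find boundaries. A few manual corrections are normal with any method. It is also worth showing three leak screenshots to whoever prepared the sections, as they can quickly judge the staining.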